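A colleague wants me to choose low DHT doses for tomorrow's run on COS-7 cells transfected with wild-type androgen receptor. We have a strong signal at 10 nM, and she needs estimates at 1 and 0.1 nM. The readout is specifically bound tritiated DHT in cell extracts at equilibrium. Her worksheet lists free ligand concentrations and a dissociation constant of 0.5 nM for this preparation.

I should use the ordinary one-site binding equation and scale from the 10 nM signal. The occupied fraction is c / (Kd + c), where c is free DHT. With her constant, that gives about 0.95 at 10 nM, 0.67 at 1 nM and 0.17 at 0.1 nM. The lower doses should therefore give roughly 70% and 18% of our present specific counts.

I would distrust this calculation if we were predicting reporter induction. There the promoter shapes the curve, and natural PSA can remain nearly silent at 1 nM while a tandem-element construct responds well. That behavior varies between labs and needs its own titration whenever a reporter is used. But her counts come directly from hormone bound to receptor. No androgen-responsive promoter stands between binding and signal, so affinity is the right basis for the prediction.

I'll send her those estimates and lay out the usual dilution series around the Kd. Matched tubes with excess unlabeled DHT will measure nonspecific binding, and I'll inspect the fit as I normally do.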